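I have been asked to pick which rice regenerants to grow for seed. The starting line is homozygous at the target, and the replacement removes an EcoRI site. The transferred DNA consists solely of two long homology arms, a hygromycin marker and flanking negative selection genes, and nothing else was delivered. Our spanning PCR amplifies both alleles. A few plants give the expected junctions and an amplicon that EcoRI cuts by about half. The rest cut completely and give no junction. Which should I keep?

With a nuclease, I would put fully resistant plants with any junction first, because losing both sites probably marks the strong, early cutting that favors heritable replacement. But these plants received only homology arms and selection genes. Nothing induced a break, so there is no cutting activity to rank and no reason for the second allele to lose its site. A real replacement should leave one original allele and digest by about half. I will keep the half-cut plants with correct junctions, self them, and confirm structure and inheritance as usual.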